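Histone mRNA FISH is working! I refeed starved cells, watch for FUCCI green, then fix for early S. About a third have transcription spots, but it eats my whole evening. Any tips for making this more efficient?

Stop watching for green and fix by the clock. Use your previous runs to choose the interval, then refeed in the evening so that it ends the next morning. If cells turn green at about 16 hours, refeeding at 6 pm means fixing at 10 am.

Calibrate once with coverslips fixed two hours before, at, and one, two and four hours after your usual time. Give each 10 µM EdU for the last 15 minutes, then pick early S cells afterwards by EdU signal and near-2N DAPI content. Green marks APC/C inactivation, and after starvation detectable replication can trail its first rise by roughly an hour. If that holds in your line, a slightly later sample may give more early S cells. A third with spots is reasonable, since cells leave starvation unevenly.

Copper click chemistry quenches GFP-type proteins and can harm RNA, so test it with your FISH first. Alternatively, skip EdU and select green, near-2N nuclei, bearing in mind that the dimmest may not be replicating yet. If you need each cell's actual timing, run an unattended overnight movie on a gridded dish, fix in the morning and relocate the cells.

The other big saving is batching. Fix plenty of coverslips together and store them in 70% ethanol at 4°C for up to a week, then hybridise when convenient. Check on one that your FUCCI signal survives the ethanol, and keep seeding density, starvation length and serum lot constant so that the timing holds.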